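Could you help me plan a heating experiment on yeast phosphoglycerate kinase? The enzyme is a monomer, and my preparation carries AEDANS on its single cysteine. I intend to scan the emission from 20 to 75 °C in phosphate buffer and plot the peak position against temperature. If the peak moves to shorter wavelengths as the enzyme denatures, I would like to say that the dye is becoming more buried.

That reading is reasonable for your enzyme. A blue shift needs extra care when the dye rides on a subunit that can leave a complex. AEDANS on a myosin essential light chain, for instance, is about 5 nm bluer once the chain is free, so release can look like burial. Your kinase is one polypeptide with no partner to lose, so the ordinary experiment will do.

1. Desalt the labelled enzyme, because leftover dye can pull the spectrum toward the red.
2. Excite near 340 nm and take repeat emission scans at 20 °C, subtracting a buffer blank.
3. Heat at a fixed rate, and locate the peak in the same way at every temperature.
4. Plot peak wavelength against temperature and take the midpoint of any step, quoting the heating rate with it.
5. Repeat with fresh enzyme to see how reproducible the midpoint and shift are.

If the peak moves blue, describe it as burial of the dye in less polar surroundings, just as you propose.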